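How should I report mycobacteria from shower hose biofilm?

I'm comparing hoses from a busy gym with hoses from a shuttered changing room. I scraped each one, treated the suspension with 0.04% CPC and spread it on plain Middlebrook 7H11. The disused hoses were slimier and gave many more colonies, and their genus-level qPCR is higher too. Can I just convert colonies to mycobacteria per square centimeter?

Converting directly assumes that only mycobacteria survive CPC, which can fail badly when competitors are plentiful. In water, their share of colonies can slip from three quarters or more to below a tenth. Biofilm may differ, so check yours. Your qPCR cannot settle this, since disuse can boost mycobacteria and competitors together.

Run heterotrophic plate counts to spot the risky hoses. Then identify a random 10% or more of each hose's colonies by MALDI-TOF with bead beating and a mycobacterial library. Multiply each count by its own confirmed fraction, and report both values.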